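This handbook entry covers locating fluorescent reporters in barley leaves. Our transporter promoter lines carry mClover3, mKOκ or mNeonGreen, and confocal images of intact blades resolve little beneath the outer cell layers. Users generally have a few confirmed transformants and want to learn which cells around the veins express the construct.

1. Plan by protein, because a short generic fix can lose fluorescence in ClearSee. These starting conditions rest on qualitative evidence from rice.
2. Scrape mClover3 blades adaxially with a razor and fix for three hours, since both matter. Allow 1.5 hours for mKOκ, tdTomato or mTurquoise2.
3. Use fresh 4% formaldehyde with 0.1% Silwet L-77 under vacuum. Cycle five times, then every 15 minutes, to encourage infiltration.
4. View mNeonGreen alive, as it survives clearing poorly despite scraping or overnight fixation.
5. Compare live and cleared pieces at identical settings and depth before scoring, because barley may behave differently.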